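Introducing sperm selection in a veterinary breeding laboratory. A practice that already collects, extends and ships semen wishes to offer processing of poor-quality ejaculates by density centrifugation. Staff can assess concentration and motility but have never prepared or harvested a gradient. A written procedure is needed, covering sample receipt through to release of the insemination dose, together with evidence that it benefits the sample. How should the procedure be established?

I would adopt a commercial, species-specific single-layer colloid, train staff on the manufacturer's protocol, and then validate it on split ejaculates. One layer is easier to prepare than two, and a day at an experienced laboratory is the quickest way to learn harvesting.

Assuming stallion semen, record identity, collection time, volume, concentration and motility on receipt, and fix an aliquot for morphology. Extend to no more than 100 million sperm/ml. Typically, 15 ml is layered slowly over 15 ml of room-temperature colloid in a 50 ml conical tube and spun at 300 g for 20 minutes in a swing-out rotor without braking, although product instructions take precedence. Aspirate from the top down, transfer the pellet to a clean tube with a fresh pipette, resuspend in extender and recount. Have each operator practise on surplus semen until duplicate tubes give similar recoveries.

For validation, use about three ejaculates from each of five or six males with poor semen. Split each between ordinary extension, simple centrifugation and colloid, which separates the benefit of selection from that of removing seminal plasma. Compare coded samples at matched concentrations immediately and after 24 and 48 hours of cooling. Measure progressive motility and recovery, and send out morphology and, ideally, DNA fragmentation. Agree success beforehand, for example a ten-point motility gain at 24 hours with enough sperm for a dose, and judge results by male.

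Yield is the usual limitation, often only 20 to 40% with poor samples. Cushioned centrifugation is better when semen is merely dilute or tolerates its seminal plasma badly, while deep-horn insemination suits small selected doses.

If a stallion's DNA fragmentation stays high, consider iodixanol flotation. A 40% cushion holds good and damaged sperm alike, whereas at 30% good sperm mostly float and dead or fragmented ones sink. Load semen in 30% iodixanol between 40% and 20% layers, spin at 1,000 g for 20 minutes and collect the 20%/30% interface. Validate this separately, as it is unproven for whole ejaculates.

Write the final procedure with photographs of the harvest, identity checks at each transfer, labelling, sign-off and a fallback for failed batches. The conventional cooled dose is 500 million progressively motile sperm at insemination, with lower numbers agreed with the attending veterinarian. Trial each new male before shipping, and log pregnancies before claiming improved fertility.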